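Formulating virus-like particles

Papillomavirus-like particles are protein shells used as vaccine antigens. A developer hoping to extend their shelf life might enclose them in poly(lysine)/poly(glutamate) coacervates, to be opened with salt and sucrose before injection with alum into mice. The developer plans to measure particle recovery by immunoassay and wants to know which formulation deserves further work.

Recovery figures come from detecting antigen in diluted samples, whereas animals respond to everything injected. With porcine parvovirus, such coacervate preparations elicit less IgG than free virus even when unheated and infectious. Other particles therefore merit a direct check. Using equal antigen and alum doses, compare unheated formulated particles with free particles in buffer and in the same release solution, adding a polypeptide-only group. Titrate IgG against native particles, and examine the solution's own effect before replacing polymers. Select by antibody response, and optimize shelf life afterward.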